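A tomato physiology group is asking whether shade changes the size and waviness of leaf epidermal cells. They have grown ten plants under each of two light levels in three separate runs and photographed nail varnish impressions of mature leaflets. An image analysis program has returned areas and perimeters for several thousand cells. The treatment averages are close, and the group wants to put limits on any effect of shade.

A cell enters the table only after being successfully outlined. To see the consequence, suppose a fraction q of cells are large and wavy, and the rest are simple. If the program detects these types with probabilities a and b, the wavy fraction in its output is

q* = aq / [aq + b(1 − q)].

When a = b, q* = q. When a is smaller and wavy cells are uncommon, q* is approximately (a/b)q, so an increase in wavy cells is understated. As a approaches zero, that increase vanishes, although a shift toward smoother shapes among detectable cells can remain obvious. Sample size appears nowhere in the formula, so more cells cannot help. The relationship is also nonlinear, which rules out a constant correction.

The output alone cannot separate q from a and b. We therefore need cells selected without the program.

Begin by superimposing its outlines on the photographs and counting lost or divided cells in each treatment. Then conceal the outlines and treatment labels, draw a diagonal on each photograph, and trace every intact, focused pavement cell along it in ImageJ. Collect roughly 60 to 100 per treatment per run, spread over all plants. Calculate area A, circularity 4πA / perimeter², and solidity A / convex hull area. Wavier cells generally score lower on both ratios.

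Compare the methods' large-area and low-circularity tails within each treatment. Because diagonals preferentially intersect large cells, also compare found and missed cells within the traced set, which directly examines whether a equals b. Discrepancies on shared cells reveal boundary differences.

Estimate the shade effect both ways, with plants as replicates. Use the tracings if detection is shape-dependent or the estimates diverge, and claim no meaningful effect only if their confidence interval excludes one. Automated lobe statistics describe detected cells alone.

The evidence for unequal detection is thin and comes from stained Arabidopsis. If these tomato cells are nearly all outlined correctly and the methods agree across shapes, the automated results can stand.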